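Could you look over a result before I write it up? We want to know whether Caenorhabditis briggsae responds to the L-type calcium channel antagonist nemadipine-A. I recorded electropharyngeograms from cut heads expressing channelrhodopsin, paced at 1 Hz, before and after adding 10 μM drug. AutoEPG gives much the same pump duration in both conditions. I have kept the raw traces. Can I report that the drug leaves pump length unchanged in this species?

First rescore each pump, blind to treatment, from the E spike to the small r spike following the large R. The usual E-to-R duration stops at corpus repolarization, whereas r marks terminal bulb repolarization. In paced wild-type C. elegans, nemadipine-A can lengthen E-to-r while E-to-R barely moves. Mark r by hand, leave unclear ones missing, and never substitute R. Then compare t(r) − t(E) per head with a paired, two-sided test. Results vary between labs and may differ in your species, so check by filming the grinder.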